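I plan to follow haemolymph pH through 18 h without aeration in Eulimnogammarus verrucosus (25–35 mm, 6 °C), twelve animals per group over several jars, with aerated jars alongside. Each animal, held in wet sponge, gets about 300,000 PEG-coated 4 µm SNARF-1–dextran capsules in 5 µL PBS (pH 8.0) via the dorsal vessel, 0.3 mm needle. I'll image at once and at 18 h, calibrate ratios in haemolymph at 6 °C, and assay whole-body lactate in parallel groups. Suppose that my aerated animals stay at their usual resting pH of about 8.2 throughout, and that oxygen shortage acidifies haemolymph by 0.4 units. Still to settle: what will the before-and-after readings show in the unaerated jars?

Let's follow the signal from the needle to the final ratio. First we put 5 µL of PBS and capsules into an animal with, roughly, several tens of microlitres of haemolymph or more. The buffer is weak and only 0.2 units from resting pH, but the wound and handling could cause their own acidosis. To mislead us, that would have to shift readings by a few tenths of a unit. Our aerated animals get the same injection and stay at 8.2, so it is not doing that.

Next the capsules circulate, and some lodge or meet haemocytes. Could they end up reporting acidic phagosomes? PEG should limit that, and substantial uptake would also pull down the aerated readings at 18 h. Losing capsules or some dye mainly costs brightness, which the ratio cancels. The remaining dye has a pKa around 7.5, so 8.2 is towards the upper end of its range and acidification moves us into a more sensitive region. Calibration in haemolymph at 6 °C covers the main matrix and temperature effects.

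Finally, we need the acid to be produced and still be there when we image. Cold water holds roughly 12 mg of oxygen per litre, so a large, open, lightly stocked jar might not run short, and a dissolved oxygen reading will tell us whether ours did. Once the animals are hypoxic, clearing a lactate load at 6 °C should take far longer than a few minutes of imaging, so prompt measurement should retain most of the change.

With the jars running short of oxygen as intended, we should read about 8.2 at the start and about 7.8 at 18 h, against a steady 8.2 in the aerated jars. We can attribute that fall to the exposure, and we expect higher whole-body lactate in the parallel unaerated groups.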